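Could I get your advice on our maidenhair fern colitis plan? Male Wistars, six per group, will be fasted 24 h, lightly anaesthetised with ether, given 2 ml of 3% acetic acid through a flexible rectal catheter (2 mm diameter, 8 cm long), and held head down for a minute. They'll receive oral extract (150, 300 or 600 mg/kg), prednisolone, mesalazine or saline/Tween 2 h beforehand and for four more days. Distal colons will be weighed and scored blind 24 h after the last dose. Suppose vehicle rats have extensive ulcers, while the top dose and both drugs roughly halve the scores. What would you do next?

Extensive ulcers in the vehicle group are what 3% acetic acid should produce, and improvement with both reference drugs tells me the model responds to treatment. Could the catheter or the fluid be causing some of that damage? A flexible 2 mm tube and 2 ml of liquid are modest for a rat colon. They might leave an occasional graze, but that should largely heal by the time you collect tissue, and it wouldn't produce extensive ulceration. Every group also undergoes the same procedure, so it can't explain why the treated rats score half as much under blind assessment.

I'd take the result as evidence that 600 mg/kg reduces acetic acid colitis, provided the difference holds across the individual rats. Since dosing begins before the acid, it could reflect protection, faster healing or both. Next I'd check whether colon weight per length and the lower doses follow the same trend, and run blinded histology and myeloperoxidase on the tissue. Then I'd repeat the top dose, starting after injury, to see whether it treats established colitis.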